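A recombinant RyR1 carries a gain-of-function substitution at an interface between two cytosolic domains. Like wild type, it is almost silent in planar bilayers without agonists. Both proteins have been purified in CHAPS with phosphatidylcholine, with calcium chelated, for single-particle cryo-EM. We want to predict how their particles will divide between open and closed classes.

The natural first move is to equate the open fraction with resting open probability. A two-state model shows why that fails.

Let G be the free energy cost of opening wild type in a resting bilayer, in units of kT. The mutation lowers it by m and the preparation by d. Assuming these effects add,

open fraction = 1/[1 + exp(G − m − d)].

In resting bilayers d is zero. Provided G − m remains large, both channels look silent and m is hidden. CHAPS with lipid can make d positive, as an activator would. Whenever d < G < m + d, wild type remains mostly closed while the mutant is mostly open.

To expose m, supply a small push in the bilayer, such as 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of a possible open majority on grids. To hold d constant, match detergent, buffer, support and processing between the proteins.

Because the two pushes differ, expect agreement in ranking only. Particle fractions are not physiological probabilities, and attributing d to detergent remains an inference until you vary detergent alone.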